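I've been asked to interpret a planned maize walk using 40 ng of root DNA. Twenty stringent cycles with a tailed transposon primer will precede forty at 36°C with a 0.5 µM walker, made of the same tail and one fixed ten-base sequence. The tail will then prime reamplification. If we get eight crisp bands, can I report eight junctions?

Unwanted products need the walker twice here, and wanted ones need it once. That asymmetry can suppress background, provided that the event is rare. It probably explains why bands are trustworthy when a highly degenerate walker gets only a few cycles to bind.

This walker, though, is a single sequence at full concentration, with forty forgiving cycles. Nothing makes its priming rare. These are essentially the conditions for arbitrary-primer fingerprinting, which produces crisp bands without any transposon primer.

The ordinary reading therefore stands. I would report eight unidentified products, clone and sequence them as usual, and call junctions only where transposon sequence runs beyond the primer into flanking DNA.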